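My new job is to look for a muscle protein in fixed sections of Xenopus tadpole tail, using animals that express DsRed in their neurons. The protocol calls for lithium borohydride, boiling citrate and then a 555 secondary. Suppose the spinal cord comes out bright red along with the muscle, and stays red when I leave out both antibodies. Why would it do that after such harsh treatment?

I'd suspect DsRed. It can endure both treatments in fixed zebrafish retina, though labs get differing results, and whether that reflects resistance or sheer abundance is unresolved. In tadpoles it's a possibility I need to test, because it could explain all the apparent neuronal staining.

I'll image unstained sections before and after our exact protocol, at staining exposure, beside a treated non-transgenic sibling. Extra red in the transgenic cord would point to the reporter. Unless the two match after treatment, I'll move the muscle antibody to far-red.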